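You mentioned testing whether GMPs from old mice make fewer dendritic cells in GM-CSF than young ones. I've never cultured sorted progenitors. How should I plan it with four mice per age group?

Plan for three weeks. GMPs seem to pass through several precursor stages, so their DCs peak after the second week, and the usual day 7 harvest would miss most of them.

Timing may vary with your medium, so pilot with one young mouse, counting replicate wells on days 7, 14, 17 and 21. Then process two young and two old on each of two days, matching sex and keeping mice separate.

Sort GMPs (lineage negative, Kit+, Sca-1 negative, CD34+, CD16/32 high) into medium, avoiding unlabelled Fc block, which masks CD16/32. Plate triplicates of 1,000 cells per harvest in 48-well plates, in 500 µL RPMI with 10% FCS, 50 µM mercaptoethanol and 20 ng/mL GM-CSF. If your donors are CD45.2, add 50,000 CD45.1 marrow fillers to support survival. Replace half the medium every three to four days.

Harvest at the pilot's peak, probably days 16 to 21, and once on either side in case age shifts it. Use counting beads to calculate donor DCs (CD11c+, MHC II high, CD115 low) per GMP plated, since percentages can hide poor expansion. Average the triplicates, as each mouse is one replicate. Four per group will only reveal large differences.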